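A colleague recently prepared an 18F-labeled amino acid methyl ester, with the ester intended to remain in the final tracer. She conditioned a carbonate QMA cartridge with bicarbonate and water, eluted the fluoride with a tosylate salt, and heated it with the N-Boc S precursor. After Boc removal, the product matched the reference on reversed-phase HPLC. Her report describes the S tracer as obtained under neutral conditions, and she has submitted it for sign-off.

Neither the S assignment nor the word "neutral" is supported. Tosylate exchanges with basic anions on the cartridge, and bicarbonate conditioning gives a more alkaline eluate than a simple water rinse. Her product is probably nearly racemic, much as it would be with hydroxide, and an achiral column cannot show this.

She should separate a racemic standard by chiral HPLC and determine ee = 100 × (S − R)/(S + R) from precursor and product peak areas. If the ester enantiomers coelute, she should hydrolyze in 6 M HCl at 120 °C for 10 minutes, neutralize, and use a teicoplanin column, treating a standard of known ee identically.

Rinsing with only 2 mL of water is sensible, but a large loss calls for a different precursor. N-trityl with a tert-butyl ester appears to preserve configuration almost completely, and N-Boc with tert-butyl preserves it partly, though the evidence is narrow. Because she needs the methyl ester, she can try N-trityl on that ester, or label the bulky precursor and esterify after deprotection. Both routes are unvalidated and need their own ee measurements.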